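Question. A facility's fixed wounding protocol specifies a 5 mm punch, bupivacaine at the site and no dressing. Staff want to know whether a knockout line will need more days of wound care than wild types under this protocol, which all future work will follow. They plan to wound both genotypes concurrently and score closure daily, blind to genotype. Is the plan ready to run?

Model answer. Every animal, including the reference group, receives an active drug. A shared treatment can hide a difference by moving the baseline towards the test group, which misleads anyone who wants to know how the groups would differ without it. Local bupivacaine can slow early closure for days and erase a genotype gap while leaving the final closure day unchanged. Reports are mixed, so a claim that the gene is dispensable would need checking without the drug.

These staff, however, are asking how much care mice will need under the very protocol being tested. Any masking will also be present in the animals they later look after. The plan is ready. They should run it as written and report days of care for each genotype under the bupivacaine protocol.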